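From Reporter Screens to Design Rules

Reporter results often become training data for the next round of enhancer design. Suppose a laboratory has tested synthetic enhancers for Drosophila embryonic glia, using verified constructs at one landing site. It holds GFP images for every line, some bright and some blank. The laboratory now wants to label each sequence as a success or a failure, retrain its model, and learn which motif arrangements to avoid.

A failure label assumes that the glia were there to express GFP. If a line has lost or altered them, the model may learn to avoid functional motifs. Verified constructs, a common site and bright sister lines cannot exclude this. Before training, stain each blank line for GFP and the glial marker Repo, beside a stage-matched positive line. Assign a negative label only where Repo looks normal and GFP is absent. Where both are missing despite a working stain, report the line as inconclusive and withhold its training label, but count it among the designs tested.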